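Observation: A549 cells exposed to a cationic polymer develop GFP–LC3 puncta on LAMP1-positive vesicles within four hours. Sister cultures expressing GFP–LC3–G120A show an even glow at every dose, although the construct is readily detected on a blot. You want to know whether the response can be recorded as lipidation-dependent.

The usual approach takes a diffuse mutant as proof, overlooking endogenous lipidated LC3, which might be crowding it off the vesicles. How often polymers produce this effect is unknown, so check directly. Repeat with each reporter in parental and ATG5-knockout cells, verifying that the knockout lacks LC3-II after chloroquine. Score vesicle-associated puncta above each combination's own vehicle baseline. If both reporters respond in knockouts, lipidation is unnecessary. Record dependence only if neither responds there, the vesicles still form, and the parental result holds.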